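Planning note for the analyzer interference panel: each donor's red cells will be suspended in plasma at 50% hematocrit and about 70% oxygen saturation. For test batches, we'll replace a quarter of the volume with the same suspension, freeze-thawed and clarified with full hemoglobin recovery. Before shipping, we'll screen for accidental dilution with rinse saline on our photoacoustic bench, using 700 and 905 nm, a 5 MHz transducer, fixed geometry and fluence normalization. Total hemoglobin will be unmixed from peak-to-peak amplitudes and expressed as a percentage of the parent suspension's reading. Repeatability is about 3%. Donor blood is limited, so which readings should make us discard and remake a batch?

The usual expectation is that photoacoustic amplitude follows hemoglobin absorption. Since the replacement conserves total hemoglobin, a correct batch should read 100%, and anything below about 94%, twice the repeatability, would suggest saline.

Could an undiluted batch read low anyway? The replacement lowers the hematocrit to 37.5% and puts roughly 6 to 7 g/dL of hemoglobin into the surrounding plasma. This reduces the refractive index contrast between cells and fluid, so optical scattering should fall substantially. At 700 and 905 nm, blood scatters much more than it absorbs, and backscattered light raises the fluence just beneath the illuminated surface above the incident value. With less scattering, that buildup weakens and absorption spreads deeper, which tends to reduce the sharp boundary signal that dominates a peak-to-peak measurement. Normalizing to delivered fluence does not correct this internal change.

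Other explanations seem weaker. A 5 MHz transducer senses wavelengths near 300 micrometers, so it does not resolve individual cells, although losing cells and altering their aggregation could change the signal from within the sample. Modest oxygenation shifts should largely be handled by unmixing, and full recovery excludes hemoglobin loss. Unmixing cannot, however, distinguish a decrease in amplitude at both wavelengths from dilution.

A correctly made batch is therefore likely to read below its parent, plausibly by more than the repeatability. The size is uncertain, and even the direction depends on geometry, because deeper light penetration can increase signals from farther inside. No cutoff against the intact parent justifies discarding a batch on its own.

Instead, compare each batch with a small, known undiluted aliquot from the same donor containing the same lysed fraction. Treat readings more than about 6% below that reference as suspect, and remake only when a conventional total hemoglobin assay, using complete lysis, confirms a deficit relative to the parent.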